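The job is to find out whether a peptide lowers sodium current in sensory neurons by detaching a channel from its anchor. In resting cultures it seems inert. Sensitise the peptide-treated neurons and their controls just before recording and the reduction appears, probably because extra channels reach the surface and rely on anchoring to stay there.

The general point is that you can only see the effect of removing something if your controls are using it. So you put them into that state, and verify it. Let's design an experiment on that basis.

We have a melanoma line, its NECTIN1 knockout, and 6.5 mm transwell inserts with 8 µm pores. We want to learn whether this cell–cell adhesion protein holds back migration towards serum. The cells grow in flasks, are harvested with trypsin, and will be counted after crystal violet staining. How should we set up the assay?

Our knockout corresponds to the peptide, and a freshly harvested cell to the resting neuron. With its junctions gone, a control cell has nothing holding it back. Offer it serum immediately, or seed it too far from its neighbours, and it migrates about as well as the knockout. We would wrongly dismiss the protein.

Neurons can be sensitised with a brief drug treatment, whereas these cells need crowding and time. It also happens that starvation encourages their junctions. So wash away the serum and seed 40,000 cells per insert, without insulin or IGF1, which can suppress junction formation. Leave them for 12 hours with serum-free medium above and below. Stain a spare control insert for α-catenin, looking for it at cell borders. Only then transfer the remaining inserts, undisturbed, to wells of 10% serum, and fix after about six hours if the line is fast.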